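**Assigning spinal cord peaks**

At mass-to-charge ratio 323.139, beer brewed from infected barley gives a signal that matches a common plant defence compound. The molecule responsible has one oxygen in a different place, which leaves its weight unchanged. Matching on one property cannot establish identity, and it takes fragmentation and an authentic standard to expose the difference.

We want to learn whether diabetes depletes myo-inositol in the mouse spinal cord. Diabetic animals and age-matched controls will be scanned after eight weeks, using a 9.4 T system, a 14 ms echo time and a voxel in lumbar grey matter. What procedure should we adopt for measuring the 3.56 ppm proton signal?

Resonance position, like mass, can belong to several compounds, and the familiar name tends to win. In the beer the expected compound is replaced, whereas here it is joined by glycine, so the signal must be apportioned. Otherwise myo-inositol will read too high and a real depletion could be missed.

Glycine appears to be the larger contributor in this tissue, and myo-inositol may prove unmeasurable.

1. Reject water linewidths above about 28 Hz.
2. Fit both metabolites with a sequence-matched basis, out to 4.2 ppm.
3. Check assignments against phantoms of each compound.
4. Accept Cramér-Rao bounds up to about 15%, and record passes per group. If myo-inositol mostly fails, report its change as undetermined.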